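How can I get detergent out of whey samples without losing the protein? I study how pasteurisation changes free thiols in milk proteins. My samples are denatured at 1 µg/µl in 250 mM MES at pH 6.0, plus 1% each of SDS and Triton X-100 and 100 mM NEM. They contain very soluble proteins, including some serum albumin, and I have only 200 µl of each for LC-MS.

Your samples can go straight into SP3, which is ethanol-driven capture on carboxylate magnetic beads, with no pH adjustment. Mix in 2 mg of beads in 40 µl, follow with 400 µl of absolute ethanol, and shake for five minutes after each addition. Pull the beads down and give them two 80% ethanol washes.

You might expect soluble, negatively charged proteins to escape negative beads, but denatured albumin typically loses less than 10% under these conditions, probably because it aggregates onto them. Other whey proteins are less certain, so first compare matched proportions of input and supernatant by SDS-PAGE.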